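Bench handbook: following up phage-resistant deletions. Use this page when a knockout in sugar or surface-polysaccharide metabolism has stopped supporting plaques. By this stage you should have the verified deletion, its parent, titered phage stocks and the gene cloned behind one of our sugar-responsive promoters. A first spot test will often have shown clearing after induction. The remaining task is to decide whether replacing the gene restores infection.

1. Plate the parent, the mutant with empty vector and the complemented mutant, each with and without inducer. The sugar alone can reverse resistance, and only the mutant lacking the gene can expose this.
2. Titer every phage, since responses differ. Divide each titer by the parent's on that medium.
3. Inspect the induced empty-vector mutant first, because it sets the baseline. Attribute only sensitivity above it to the gene. If complementation adds nothing to an already sensitive control, use a native promoter or non-sugar inducer.
4. Accept uninduced rescue if the matching empty-vector lawn resists infection, because leaky expression can be sufficient.
5. Try galactose and other sugars on the plain mutant, and control any glucose used for repression, since resistance may depend on the medium.
6. Never waive step 1 on the strength of pathway diagrams or polysaccharide measurements. Bypasses may be unknown, and undetected receptor may support plaques. How widely inducer rescue occurs is uncertain, so check each mutant and report the possibility as open until you have.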